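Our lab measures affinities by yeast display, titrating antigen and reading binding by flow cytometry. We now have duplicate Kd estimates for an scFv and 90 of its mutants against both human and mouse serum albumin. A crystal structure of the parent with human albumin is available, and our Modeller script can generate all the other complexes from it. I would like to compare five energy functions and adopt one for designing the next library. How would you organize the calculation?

An energy calculated from a modeled complex depends on both the energy function and the program that placed the atoms. Running your script alone would tell you which function suits Modeller's output, and might eliminate the one that would do best on other models. Cleanup is no guarantee against this, since minimization makes local adjustments, side-chain repair keeps the backbone, and averaging retains shared errors.

1. Set aside about a fifth of the mutants, with their measurements on both albumins.

2. Build every complex, including the parent's, with both Rosetta and Modeller, making about 20 models with each. Use the same template and subsequent minimization. This is the step to protect if time runs short.

3. Run all five functions on both ensembles, each with its normal preparation. Average within each complex and builder, then correlate with ΔG = RT ln Kd.

4. Plot correlation against the number of models averaged, bootstrapping models for error bars. Add models if the curve is still climbing. Use pairwise heavy-atom RMSD to see whether either builder produces near copies.

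5. Analyze human and mouse albumin separately first. A builder can introduce offsets between antigens that distort, or even reverse, a pooled correlation.

6. Estimate the ΔG error from your duplicate titrations. Repeatedly add independent Gaussian noise of that size to two copies of the data and correlate them. This shows roughly how much agreement your assay permits.

7. Compare the ten combinations of builder and function by bootstrapping over mutants, and test the winner on those you set aside.

Evidence for the size of the builder effect is limited, and its cause is unsettled, so step 7 is your check. Both builders assume the scFv keeps its binding orientation, and mutants that reorient may need docking. Keep the next library broad, because even the winning combination will misjudge many individual clones.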